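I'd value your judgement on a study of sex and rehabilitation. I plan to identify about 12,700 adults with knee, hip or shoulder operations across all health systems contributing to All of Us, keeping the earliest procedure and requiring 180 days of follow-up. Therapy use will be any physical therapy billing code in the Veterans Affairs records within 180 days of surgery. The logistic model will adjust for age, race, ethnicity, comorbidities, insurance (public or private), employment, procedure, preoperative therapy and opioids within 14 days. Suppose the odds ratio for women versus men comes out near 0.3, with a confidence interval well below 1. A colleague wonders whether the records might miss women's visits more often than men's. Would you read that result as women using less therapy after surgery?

A billing code appears only in the records of a system that provided or paid for the visit. Your cohort comes from every health system contributing to All of Us, but your outcome comes from Veterans Affairs alone. Someone who has a knee replaced at a university hospital and attends twenty therapy sessions there will therefore be counted as having had none. What you are really measuring is therapy received through the VA.

Would that affect the sexes equally? If it did, I would mostly worry about a low overall rate. But VA patients are roughly nine-tenths male, while All of Us as a whole has more women than men. A much larger share of your men will have any chance of a recorded visit.

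Could that get you all the way to 0.3? Suppose, purely for illustration, that 15% of the men and 5% of the women get their care through the VA, and that 60% of both sexes attend therapy. You would record therapy in 9% of men and 3% of women, giving an odds ratio of about 0.3 with no real difference at all.

I don't think the adjustments rescue it. Public versus private insurance doesn't separate VA users from people on Medicare or Medicaid, and preoperative therapy is at best a partial marker of VA use. Requiring 180 days of follow-up doesn't make outside visits visible, and a large sample just tightens the interval around the biased estimate.

So no, I wouldn't read it as women using less therapy. I would take therapy codes from all contributing systems, account for site, and check that each site captures outpatient rehabilitation. Alternatively, restrict the cohort to people who had surgery and ongoing care in the VA, accepting fewer women and a conclusion limited to veterans. Before either, tabulate VA use by sex.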